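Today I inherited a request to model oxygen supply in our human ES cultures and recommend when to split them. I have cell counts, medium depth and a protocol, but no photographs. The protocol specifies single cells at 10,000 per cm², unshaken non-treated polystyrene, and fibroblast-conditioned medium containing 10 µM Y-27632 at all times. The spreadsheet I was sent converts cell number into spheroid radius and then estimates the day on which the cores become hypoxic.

Filling in that spreadsheet would predict hypoxia inside spheres that probably do not exist. This recipe should yield self-renewing cells scattered across the plastic and attached to it. Ongoing ROCK inhibition weakens their myosin II-dependent contacts, and together with conditioned medium it allows adhesion without a coating.

I will confirm the geometry first, as only one laboratory's evidence underlies that expectation. I need surface images from days 2–3 and a check for floaters. If contacts are ambiguous, I will request staining and calculate the share of Oct3/4-positive cells with linear E-cadherin between neighbors, against a colony control.

For attached cells, I can model diffusion down through the medium. The steady oxygen concentration drop equals uptake per cell times cells per area times depth, divided by the diffusion coefficient. My provisional advice is to split every 3–4 days, since small clusters emerge around day 5.

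I must also mark the model as specific to this recipe. Matrigel would preserve colonies, and mTeSR on this plastic would leave cells unattached.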